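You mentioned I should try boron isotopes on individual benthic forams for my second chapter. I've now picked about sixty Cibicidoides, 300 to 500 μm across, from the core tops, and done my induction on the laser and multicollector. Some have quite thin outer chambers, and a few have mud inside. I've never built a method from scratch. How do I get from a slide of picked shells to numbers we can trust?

Start with your lab's closest carbonate method and prove it on standards first. Bracket with NIST 612 and aim to match two carbonates' solution values within about 0.5‰ over three sessions. Ask whether your instrument needs a correction for scattered calcium ions.

Meanwhile, photograph the shells and choose ten for practice. Rinse with boron-free water and methanol, sonicating for only seconds, then clean in warm, buffered 1% peroxide and rinse well. Set aside any that stay muddy.

Mount on tape and try 80 μm, 5 Hz and 2 J/cm² on the thicker, older chambers, trimming the signal at breakthrough. Use the same settings on the standards. If you widen the spot for more signal, widen theirs too and recheck accuracy, since unequal spots can bias δ11B. Finally, run about ten shells from one core top and compare their mean with bottom-water borate δ11B and, ideally, a solution measurement before committing the rest.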